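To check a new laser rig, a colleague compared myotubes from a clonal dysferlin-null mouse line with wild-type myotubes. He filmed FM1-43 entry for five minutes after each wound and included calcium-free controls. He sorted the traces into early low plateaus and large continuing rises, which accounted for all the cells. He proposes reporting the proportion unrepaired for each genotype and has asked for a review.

Divide unrepaired cells by all wounded cells for each genotype, just as proposed. Mapping cells on a grid and scoring their presence an hour later helps after partial knockdown, when uneven residual protein probably explains why many traces defy classification. This null clone has no residual dysferlin to vary, and every trace was classified. Nor is there an annexin shRNA to postpone until differentiation is underway to protect fusion. Outcomes are mixed between labs, so check the category boundaries against the controls with and without calcium, then report the kinetics.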